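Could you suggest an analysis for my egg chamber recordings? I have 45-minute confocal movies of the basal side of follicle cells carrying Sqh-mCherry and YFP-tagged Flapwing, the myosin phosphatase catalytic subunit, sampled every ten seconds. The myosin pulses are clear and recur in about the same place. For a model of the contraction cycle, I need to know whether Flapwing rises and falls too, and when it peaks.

Measure Flapwing in a small box where myosin accumulates, and compare that trace with its mean over the entire basal face. Each pulse draws phosphatase toward the patch from elsewhere in the plane. A broad outline captures both source and destination, so it could wrongly persuade you to model Flapwing as constant.

Start by centering each cell on its centroid and averaging Sqh over time. Using only that image, fit the box inside the half-maximum contour of the brightest medial spot, avoiding junctions, and leave it there throughout. Collect both colors from the box and the whole cell, remove bleaching, and divide by each trace's mean. An oscillating box beside a nearly level cell average points to redistribution.

Next, obtain the local period from the first nonzero-lag autocorrelation peak, and the delay from the maximum of corr[Sqh(t), Flapwing(t + τ)]. Expect cycles of six or seven minutes, with Flapwing about a minute behind.

The ideal box size is unsettled, so try several and consistently use the smallest with a stable delay. Enlarging it should weaken the oscillation.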